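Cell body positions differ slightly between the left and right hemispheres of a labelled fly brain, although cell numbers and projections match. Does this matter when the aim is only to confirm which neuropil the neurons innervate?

No, it doesn't matter. Fly cell bodies sit in the rind outside the neuropil, and their positions commonly vary between hemispheres and individuals. Innervation is defined by where the neurons arborise, so matching projections and cell numbers are what you want to see.

Go ahead and assign the neuropil against a counterstain such as nc82. Use single optical sections, since a maximum projection can make fibres passing over a region appear to enter it.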